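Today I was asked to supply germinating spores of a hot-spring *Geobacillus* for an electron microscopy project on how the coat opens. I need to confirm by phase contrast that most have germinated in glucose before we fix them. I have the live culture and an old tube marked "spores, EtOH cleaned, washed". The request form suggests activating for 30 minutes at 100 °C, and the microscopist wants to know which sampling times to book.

I must keep that ethanol-cleaned tube out of the boiling bath. Ethanol should already have activated the spores. Heat would also work by itself, but after ethanol it can leave no more than about one spore in twenty responding to glucose, and the washing gives no protection. Following the form could leave us sectioning almost nothing but ungerminated spores.

This behaviour is documented for very few strains, so I will check ours on fresh material. I will raise three separate batches at 55 °C for four days. I should verify the incubator and resist harvesting early, because being 5 °C off or stopping after a day or two can cost me the response.

After water washing, each batch goes into four tubes. One stays untreated. One gets an hour in 50% ethanol at 25 °C and four water washes. One gets 30 minutes at 100 °C and then ice. The last gets the ethanol treatment followed by heat. I expect only the middle two to respond. I won't assume that gentler heating or swapping the order makes a combination safe, since neither is established.

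I will incubate samples from every tube at 55 °C in buffer, with and without 100 mM glucose. At the start and at four hours, I will score 100–150 spores, calling both grey and dark ones germinated. For a fraction p out of n, my standard error is √[p(1−p)/n], and anything under about 5% goes down as below quantification.

If a tube stays bright, I will plate it on rich agar before calling it dead. I will also look at both single treatments before doubting that the isolate responds to glucose. Once one works, I will use it alone for a detailed time course and give the microscopist sampling times from that.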